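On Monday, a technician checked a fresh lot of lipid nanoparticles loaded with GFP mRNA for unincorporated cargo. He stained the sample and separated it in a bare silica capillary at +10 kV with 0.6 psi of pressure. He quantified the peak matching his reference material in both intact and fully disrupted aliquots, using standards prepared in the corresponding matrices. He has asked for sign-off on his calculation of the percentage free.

Running bare silica at positive voltage is the standard approach, and its weakness appears with plasmid cargo: free DNA overlaps the stained particles, making a neutral coating and reversed polarity necessary. This lot contains mRNA, which separates from the particles under the conditions he used. That weakness therefore does not affect his measurement, and normal polarity remains the preferred choice. His matched standards also avoid treating fluorescence shares as mass shares. Approve the calculation as 100 × free concentration / total concentration, with both corrected for dilution. No repeat run is needed.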